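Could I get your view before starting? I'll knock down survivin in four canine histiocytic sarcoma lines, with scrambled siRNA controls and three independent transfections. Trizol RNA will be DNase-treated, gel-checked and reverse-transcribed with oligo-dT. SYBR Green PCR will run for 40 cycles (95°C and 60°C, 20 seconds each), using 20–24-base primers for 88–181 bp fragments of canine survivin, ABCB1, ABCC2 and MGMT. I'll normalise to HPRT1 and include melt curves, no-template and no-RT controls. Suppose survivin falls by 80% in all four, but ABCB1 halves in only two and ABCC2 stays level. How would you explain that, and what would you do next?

SYBR Green reports any double-stranded DNA, so a related transporter or primer-dimer could contribute to either ABC signal. To hide a real halving of ABCC2, an unintended product would have to supply much of the fluorescence. That is unlikely with gene-specific 20–24-base primers at 60°C, and a substantial second product would usually show in the melt curve. DNase treatment and the no-RT and no-template controls cover genomic DNA and contamination. With single peaks and signals well clear of those controls, misamplification is a poor explanation.

If ABCB1 had not changed at all, an apparent halving could arise from HPRT1 doubling. However, ABCC2 would then appear to halve too, unless it happened to rise in parallel. Its stability argues for a selective fall in ABCB1.

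The remaining question is how directly survivin causes that fall. Its loss disturbs mitosis and promotes apoptosis, which can alter transporter expression secondarily, and scrambled controls do not exclude sequence-specific off-target effects. These possibilities affect the mechanism without invalidating the measurement.

The likeliest reading is that knockdown worked in all four lines, that ABCB1 expression depends on survivin, directly or indirectly, in only two, and that ABCC2 does not measurably depend on it. Differences in baseline ABCB1 expression or upstream signalling could readily explain the split. Next, compare baseline ABCB1 levels, confirm survivin protein loss, and reproduce the effect with a second siRNA or a rescue, sampling before substantial cell death. Then measure P-glycoprotein and inhibitor-sensitive rhodamine 123 efflux in viable cells, using the two nonresponding lines for comparison.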